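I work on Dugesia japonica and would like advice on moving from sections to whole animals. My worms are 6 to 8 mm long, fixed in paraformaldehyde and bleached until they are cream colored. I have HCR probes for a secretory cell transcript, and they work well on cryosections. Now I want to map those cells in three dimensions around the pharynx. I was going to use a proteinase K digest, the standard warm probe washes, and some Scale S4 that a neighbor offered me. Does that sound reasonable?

I would change all three, starting with the digest. In small Schmidtea mediterranea, proteinase K carries labeling deeper without making cells much brighter. DEEP-Clear S1 does both, even after bleaching, and combining them offers no advantage. That evidence is limited and may not transfer to your larger species, so begin with a pilot.

Split one bleached batch into three groups. Give the first S1 for 30 minutes at 37°C, digest the second, and leave the third untreated. Wash, prehybridize, and hybridize them all with 10 nM probes for two hours at 37°C.

Do the four 30-minute probe washes on the bench, at about 23°C. In Schmidtea this roughly triples the signal. It also lowers stringency, so include no-probe worms and check that regions negative in your sections stay dark.

Amplify overnight, wash, post-fix, and mount in 80% glycerol or Fluoromount-G. Decline the Scale S4, because it wipes out HCR fluorescence.

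Image all groups identically. Choose using per-cell brightness against depth and agreement between manual and automated counts in single planes beside the pharynx, since projections can conceal a dark core.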